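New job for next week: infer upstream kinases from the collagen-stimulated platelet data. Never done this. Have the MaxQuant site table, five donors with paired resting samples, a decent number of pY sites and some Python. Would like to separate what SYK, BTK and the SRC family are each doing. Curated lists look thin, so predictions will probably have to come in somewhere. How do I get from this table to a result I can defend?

I would calculate paired changes per site, score kinases on curated substrates, and use predictions as a separate second layer. Expect only partial separation, because SRC family kinases, SYK and BTK act in one cascade downstream of GPVI.

Remove reverse hits and contaminants from the site table, keep localisation probabilities of at least 0.75, and expand the multiplicity columns. Convert zeros to missing, take log2 and median-normalise, unless the samples were pY-enriched, where that could erase a real global rise. In that case, normalise to spiked standards or unmodified background peptides. Keep sites with at least three complete pairs and run limma with donor in the design, which is worth the brief trip into R. List sites seen only after collagen separately, since they may be your best responders.

Get curated substrates from PhosphoSitePlus or OmniPath and score the moderated t statistics with the univariate linear model in Python's decoupler, requiring five measured substrates per kinase. Then run the sequence windows through the Kinase Library's tyrosine models, starting at the 90th percentile and keeping kinases expressed in platelets. Use your quantified pY sites as background, or every tyrosine kinase may look active. Apply a 5% FDR, and check that conclusions survive the 95th percentile and dropping each donor in turn.

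Compare the scores with landmark sites: SYK Y525/Y526 and LAT for SYK, BTK Y223 and PLCG2 Y753/Y759 for BTK, and the FcR gamma chain ITAM for the SRC family. BTK Y551 mainly reports upstream input. Match sites by sequence window, since isoform numbering varies.

Report the SRC family as one group, and show how many substrates the three sets share at each cutoff. Prefer the cutoff with the least overlap that keeps enough sites, and group any pair still sharing about half or more of their combined sites. If you also try GPS 5.0, start at its low stringency (15% false-positive rate). Tightening it increases overlap among its tyrosine kinases, even distantly related ones, possibly because their top scores fall on the same well-studied sites.

If BTK has too few substrates of its own, present its individual sites. Firm attribution needs an inhibitor experiment, for example PRT-060318 for SYK, acalabrutinib for BTK and PP2 for the SRC family, read out by blotting those landmarks.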